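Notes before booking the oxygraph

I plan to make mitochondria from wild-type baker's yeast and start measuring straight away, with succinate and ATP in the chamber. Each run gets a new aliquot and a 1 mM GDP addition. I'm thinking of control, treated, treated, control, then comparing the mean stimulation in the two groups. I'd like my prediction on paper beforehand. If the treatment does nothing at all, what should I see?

A fresh preparation responds most strongly to GDP in its first trace. I should expect roughly doubled respiration once, then increases of about a quarter. My controls would therefore average around 60% stimulation against 25% for treatment, which looks like inhibition. My symmetrical order is no protection, since there is only one first slot.

So I need more aliquots. I'll run one untreated and report it alone, then repeat vehicle runs roughly 20 minutes apart until two in a row match. Only then will I interleave treatment and vehicle, closing with vehicle to verify that the level held.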